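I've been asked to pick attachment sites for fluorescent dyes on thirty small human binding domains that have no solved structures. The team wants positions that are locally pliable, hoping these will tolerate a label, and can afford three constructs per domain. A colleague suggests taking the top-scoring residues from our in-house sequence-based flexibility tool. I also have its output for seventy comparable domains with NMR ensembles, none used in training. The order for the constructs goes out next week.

Let the tool choose sites only after it has beaten a plain coil > strand > helix ranking on the seventy known domains. That is my recommendation, because with three constructs I need more guidance than "use a loop." A tool that just recognizes loops would correlate with NMR spread, survive corrections for disorder and chain ends, and still leave me guessing among candidates.

Here is what I need to do before ordering.

First, I make the reference. I align the conformers over every consecutive stretch of ten residues and give each position its mean RMSD from the stretches that include it. This keeps rigid-body movement out.

Second, I make the cheap alternative from PSIPRED, with helix worth 1, strand 2 and coil 3. Reading these off the structures would be unfair, as my thirty targets have none.

Third, I score the tool, that alternative, a disorder predictor and DynaMine's 1 − S², one domain at a time. I convert values to ranks, let ties share their mean rank, and apply Pearson's formula to obtain Spearman's ρ.

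Fourth comes the decision. I subtract the alternative's ρ from the tool's in each domain and run a Wilcoxon signed-rank test, recording the median difference beside each method's median. A significant gain earns the tool a say. Otherwise, I shortlist predicted coil and choose on practical grounds.

Fifth, I set expectations by putting one conformer per domain through CABSflex and the same scoring. Knowing the structure typically buys only about 0.7. I'll tell the team how often we reach that excellent level, and how often a very good 0.6.

Sixth, I check badly inverted profiles for disulfides or cofactors, and flag targets likely to share them. If different methods succeed on different domains, I'll cross-validate a combination.

Even a pass only supports a ranking of ensemble variability, some of which comes from missing restraints. It doesn't establish how far or fast a site moves, or whether it accepts a dye. We'll still have to check the labeled domains for folding and binding.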